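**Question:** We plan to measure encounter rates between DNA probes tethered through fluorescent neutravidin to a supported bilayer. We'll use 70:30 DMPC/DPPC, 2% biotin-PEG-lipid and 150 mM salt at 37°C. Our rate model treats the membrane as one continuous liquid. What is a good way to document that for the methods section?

**Best answer:** You're attaching something to a material that has only just melted, at about 31°C. With so little margin, whatever you attach may shift the balance between phases, so evidence from the plain material needn't carry over.

Your attachment is neutravidin, which on this mixture produces domains under 300 nm across, apparently gel. Probes would have to travel around them, and you would mistake the effects of that obstacle course for DNA kinetics. Neither even fluorescence nor complete bleach recovery excludes this, since the domains are unresolved and the surrounding liquid stays connected.

Document the coated membrane. Collect AFM images about 3 µm wide at 37°C, first bare, then an hour after adding your usual neutravidin dose. Also compare diffusion with equally loaded pure DMPC on the same support, treating even a reproducible 15% deficit as meaningful. Since your model needs one phase, raise the DMPC fraction until diffusion is comfortably on its plateau, and repeat the image pair there.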